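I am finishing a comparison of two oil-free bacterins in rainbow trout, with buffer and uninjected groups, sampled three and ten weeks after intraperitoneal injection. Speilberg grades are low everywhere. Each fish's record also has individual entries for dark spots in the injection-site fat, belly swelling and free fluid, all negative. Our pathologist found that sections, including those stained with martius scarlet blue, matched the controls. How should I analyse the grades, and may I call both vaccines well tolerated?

Compare the Speilberg grades across groups within each sampling, using Kruskal–Wallis and then Dunn's tests where warranted. Low grades overstate safety in trout when pigment, fluid or microscopic fibrin goes unrecorded because nothing is stuck together. Your records show that each was sought, early and late, with nothing above background, so the grades can be taken at face value. Present their distributions with affected/examined counts, and describe both vaccines as well tolerated through ten weeks under your conditions. No rescoring is needed.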